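How dead is a "kinase-dead" enzyme? I ask because the K78I mutant of LKB1 carries that label, yet can restore gene expression in tumour cells lacking LKB1. A little surviving activity is probably enough, so a function that seems to need no catalysis may need it after all.

Neuroscientists have a similar trouble. Their tracer should enter only neurons in which a genetic switch has turned on its receptor. But nearby cells make some receptor anyway, apparently too little for the accompanying tag to show, and get counted as connected partners. Both times, something merely turned down is trusted to be zero. Now to your plan.

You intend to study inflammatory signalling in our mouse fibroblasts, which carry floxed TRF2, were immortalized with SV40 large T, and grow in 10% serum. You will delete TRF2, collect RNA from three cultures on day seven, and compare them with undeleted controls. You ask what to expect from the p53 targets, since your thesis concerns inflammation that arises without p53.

Your zero also rests on a restraint, and whatever escapes a restraint can matter when the stimulus is large or the response sensitive. Large T is your K78I: it hampers p53 but leaves the gene in place. A week of alarm from many uncapped chromosome ends probably activates enough p53 to drive transcription. You could then call inflammation p53-independent in cells where the pathway is running. Unlike stray labelled neurons, that contribution can't simply be subtracted.

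So please don't treat these fibroblasts as p53-null. Expect Cdkn1a and the p53 target set to rise clearly, and proliferation to stop. Expect Mdm2 to rise too, though I am less sure how far. Measure both by quantitative PCR against your undeleted controls, and test the ranked RNA-seq results for the Hallmark p53 set. Because Cdkn1a can rise without p53, look for agreement from Mdm2 and Gdf15 before writing anything about p53 being inactive.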